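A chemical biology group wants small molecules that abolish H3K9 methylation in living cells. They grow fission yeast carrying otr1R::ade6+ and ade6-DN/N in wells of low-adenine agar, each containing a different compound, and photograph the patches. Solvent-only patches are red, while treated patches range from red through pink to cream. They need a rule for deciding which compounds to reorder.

The color reached when heterochromatin is gone depends on the allele at the native ade6 locus. Cells lacking Clr4 have no H3K9 methylation, yet they are distinctly pink with ade6-DN/N and only faintly colored with ade6-m210.

A compound that only abolishes this methylation should mimic clr4∆. In this strain, therefore, a perfect inhibitor should give pink. Since methylation cannot fall below zero, further whitening must involve something else. Chaperone or transcription defects can whiten cells by an unknown mechanism, and blocking pigment production can do so with the reporter still silent. Ranking by paleness would favor such effects.

The rule follows from this. Include solvent-treated parent and clr4∆ wells, both with the reporter and ade6-DN/N, on each plate. Reorder compounds whose patches match clr4∆. Confirm them by reporter RT-qPCR and by H3K9me2 ChIP at dg and tlh relative to act1.

This reasoning rests mainly on qualitative observations of mutants, and laboratories have had mixed results. Check the control colors in these wells before ranking any compound.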